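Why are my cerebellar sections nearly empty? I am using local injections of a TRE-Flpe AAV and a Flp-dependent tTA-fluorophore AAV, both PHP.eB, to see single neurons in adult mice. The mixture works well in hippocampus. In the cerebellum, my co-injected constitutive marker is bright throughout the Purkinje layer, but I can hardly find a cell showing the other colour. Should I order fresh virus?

Best answer: Your bright marker shows that delivery worked, so try more Flpe driver first. Purkinje cells need roughly 30 to 300 times more than hippocampal neurons before leaky Flpe triggers the feedback that makes them glow.

Aim for one driver genome per 30 genomes of the Flp-dependent amplifier. Treat that as a tentative starting point and test 1:10 and 1:100 too. Keep amplifier stock at around 60% of each mixture. If labelling becomes crowded, reduce the driver alone, because overall dilution lowers genomes per cell and can shut activation down abruptly.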